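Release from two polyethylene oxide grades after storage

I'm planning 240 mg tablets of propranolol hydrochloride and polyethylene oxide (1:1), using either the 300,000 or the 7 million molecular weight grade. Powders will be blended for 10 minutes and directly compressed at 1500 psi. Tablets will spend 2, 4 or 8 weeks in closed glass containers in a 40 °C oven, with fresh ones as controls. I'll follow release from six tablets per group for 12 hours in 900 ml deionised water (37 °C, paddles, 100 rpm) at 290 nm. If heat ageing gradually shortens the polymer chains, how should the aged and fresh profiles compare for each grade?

If this study misled you despite well-behaved fresh controls, the likeliest story would be that the polymer degraded but dissolution failed to show it. Propranolol hydrochloride is soluble and leaves a strong gel mainly by diffusion, which is fairly insensitive to chain length while the chains remain very long. The 7 million grade could therefore lose considerable molecular weight before its profile moved much. The 300,000 grade depends more on erosion and has less entanglement to spare. However, the same number of breaks per gram shortens long chains proportionally far more, so either grade could show the larger shift. This affects the size of the change without reversing it.

Another possibility is that storage alters the compact itself, through annealing or improved particle bonding, and offsets the chain scission. At 40 °C you are well below the melting range of roughly 65 °C, and release depends mostly on the hydrated gel, where the original crystallinity is lost. I would expect this effect to be secondary.

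The assay could also flatten real differences. Complete release gives about 133 µg/ml, or an absorbance of roughly 2.5 to 3 in a 1 cm cell at 290 nm. Ordinary dilution or a shorter path length takes care of that.

Given chain shortening, you should expect aged tablets of both grades to release faster than their fresh controls, with the shift generally growing from 2 to 8 weeks as the gel weakens and erodes sooner. The 300,000 tablets will start faster and reach complete release progressively earlier, so compare their early points or time to 50% release. The 7 million tablets should remain slower at each storage time, and their early aged profiles may lie close to the fresh ones. A small shift there would not mean that the polymer was intact.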